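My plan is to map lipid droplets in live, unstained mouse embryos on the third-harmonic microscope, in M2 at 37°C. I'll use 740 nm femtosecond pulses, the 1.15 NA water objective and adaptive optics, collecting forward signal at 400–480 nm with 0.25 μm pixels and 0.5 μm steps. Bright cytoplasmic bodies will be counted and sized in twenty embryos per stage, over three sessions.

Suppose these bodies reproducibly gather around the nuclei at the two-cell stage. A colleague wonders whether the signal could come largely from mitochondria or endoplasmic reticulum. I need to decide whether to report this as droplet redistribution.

Start with where the photons go. Lipid droplets give strong third-harmonic contrast because their optical properties differ sharply from those of cytoplasm, and mitochondria and ER are normally much weaker sources. But the harmonic emerges at one third of the excitation wavelength, so 740 nm produces about 247 nm. That light would be absorbed by ordinary glass optics and rejected by your 400–480 nm filter. Even the second harmonic, at 370 nm, misses the window.

What does reach the detector is two-photon autofluorescence. Your 740 nm pulses efficiently excite NAD(P)H, which emits around 450–460 nm and is concentrated in mitochondria. Fluorescence travels in all directions, so forward collection does not exclude it, and adaptive optics will simply sharpen it. Droplets contain little NAD(P)H and will probably look relatively dark. ER should be a minor contributor.

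Your segmentation would then count mitochondrial clusters as droplets, with apparent sizes depending partly on redox state. Mitochondria can gather around the nuclei in two-cell embryos, so the pattern could reproduce perfectly well.

Do not report this as droplet redistribution, because the likeliest reading is perinuclear mitochondrial NAD(P)H. Check that with a far-red mitochondrial dye, or with FCCP, which should dim the signal by oxidizing NADH. To map droplets, use excitation near 1230–1300 nm with a narrow filter at the corresponding 410–433 nm, provided your objective transmits there. Confirm that the signal scales with the cube of power rather than the square, and validate a subset with a neutral-lipid stain.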